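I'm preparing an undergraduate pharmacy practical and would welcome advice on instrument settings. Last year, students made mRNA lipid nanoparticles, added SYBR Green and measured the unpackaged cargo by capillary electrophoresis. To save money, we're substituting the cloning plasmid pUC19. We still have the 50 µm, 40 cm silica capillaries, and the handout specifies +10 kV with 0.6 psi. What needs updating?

Change both the rinse and the sign of the voltage. Have students flush for a minute with dynamic neutral coating instead of NaOH, suppressing electroosmotic flow, and separate at −10 kV while keeping 0.6 psi forward. Unpackaged plasmid should then pass the detector well before the particles. With last year's conditions, plasmid and dye-stained particles would overlap, and the class could mistake one peak for complete packaging. This has not been widely tested, so rehearse with your lipids: the early peak should grow after either adding pUC19 or disrupting the particles with propanol.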